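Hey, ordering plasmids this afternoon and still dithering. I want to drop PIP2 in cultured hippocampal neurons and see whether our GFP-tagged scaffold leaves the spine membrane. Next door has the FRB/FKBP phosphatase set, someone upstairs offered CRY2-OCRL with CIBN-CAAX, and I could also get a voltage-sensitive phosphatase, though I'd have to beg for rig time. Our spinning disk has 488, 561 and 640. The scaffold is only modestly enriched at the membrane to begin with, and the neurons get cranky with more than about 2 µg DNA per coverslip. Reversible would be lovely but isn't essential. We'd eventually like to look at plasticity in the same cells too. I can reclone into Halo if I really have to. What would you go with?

I'd go with the FRB/FKBP set from next door. You can keep your GFP scaffold, record a clean baseline and get sustained depletion, which gives a modest signal its best chance. Imaging GFP at 488 would activate CRY2, and the voltage-sensitive phosphatase means patching every cell on borrowed time.

Today, order whatever they lack from an untagged or CFP-tagged membrane FRB, mCherry-FKBP-5-phosphatase, its dead control and iRFP-PH-PLCδ1. Start with 0.7 µg anchor, 0.5 µg enzyme, 0.3 µg scaffold and 0.3 µg sensor, and image after 24 to 48 hours. Take five minutes of baseline, add 100 nM rapamycin, and collect small stacks every 30 seconds for 15 minutes.

Once you've confirmed depletion in spines, swap the sensor for a far-red cell fill, so order that too. Confocal won't cleanly separate spine membrane from spine cytoplasm, and losing PIP2 can alter actin, so shrinkage could look like scaffold release. Measure spine over shaft intensity, normalized to the same ratio for the fill, against dead enzyme with rapamycin. If nothing moves, try FRAP, since binding partners may retain a scaffold whose exchange rate has changed.

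With little enrichment to spare, compare that starting ratio with and without the anchor in your pilot. Lyn11-FRB might itself displace some scaffold, and the dead control would miss this because it also contains the anchor. If enrichment falls, try less anchor and reconfirm depletion. You can also check a negative result without the anchor using active versus inactive 5-phosphatase IV overnight, though prolonged depletion may alter spines.

The catch is that rapamycin is effectively irreversible and inhibits mTOR, which matters for plasticity that depends on protein synthesis. The rapalog AP21967 largely avoids the mTOR problem but needs the T2098L FRB variant. Check next door's map and order that anchor if necessary, as it also works with rapamycin.

CRY2-OCRL becomes the better choice when you need recovery over minutes or depletion in one dendrite. At that point, reclone the scaffold into Halo, label with JF646 and reserve 488 for activation. Accept the aliquots from upstairs now, but leave the cloning until you know the scaffold responds.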